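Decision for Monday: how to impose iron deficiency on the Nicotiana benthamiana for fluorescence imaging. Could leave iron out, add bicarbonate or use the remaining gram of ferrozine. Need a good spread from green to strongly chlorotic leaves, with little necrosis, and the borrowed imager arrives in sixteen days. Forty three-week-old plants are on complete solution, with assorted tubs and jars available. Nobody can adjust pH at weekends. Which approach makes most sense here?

I'd leave iron out and add bicarbonate to some of the tubs, keeping the ferrozine in reserve. Plants this age grow quickly, so new leaves should start yellowing in about a week, although the older ones will stay green. Bicarbonate makes leftover iron harder to use and buffers the solution over weekends.

On Monday, make five groups of eight size-matched plants, with at least two tubs per group. Keep one group on complete solution with about 50 µM Fe-EDTA, give one 2 µM, and put one on iron-free solution. Give the fourth iron-free solution plus 2 to 3 mM potassium or sodium bicarbonate, which should sit near pH 8. Withdraw iron from the fifth a week later, so you have mild symptoms even if the others race ahead. Buffer the tubs without bicarbonate with 1 to 2 mM MES at pH 5.8 if you have it, and use mainly nitrate nitrogen.

Rinse the roots well in deionised water and remove any rockwool or substrate that comes away easily, since carried-over iron is the usual reason plants stay green. Use acid-rinsed, lightproof, aerated tubs with about a litre per plant, keeping that ratio the same throughout. Foil-wrapped jars also work if they won't run low by Monday. Change solutions on Mondays and Fridays. Keep manganese and zinc at full strength, since a smaller supply of both per plant can weaken yellowing in Arabidopsis and might in Nicotiana too.

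Check the youngest expanding leaves on day seven or eight. If the iron-free plants are still green, give half of them 100 to 200 µM ferrozine, which traps ferrous iron before uptake. Your gram makes about 10 to 20 litres, enough for a few jars through to imaging. If leaves instead turn white or develop brown flecks, add 1 to 2 µM Fe-EDTA and drop any bicarbonate.

Tag the youngest leaf at transfer so you can tell which leaves grew under treatment. Compare leaves of similar age, and keep the bicarbonate group separate in the analysis, because alkalinity can have its own effects on fluorescence.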